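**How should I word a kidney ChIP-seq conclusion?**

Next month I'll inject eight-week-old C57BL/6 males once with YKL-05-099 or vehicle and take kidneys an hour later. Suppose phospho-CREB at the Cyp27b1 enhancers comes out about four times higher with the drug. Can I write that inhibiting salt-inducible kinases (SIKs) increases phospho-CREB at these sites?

**Best answer**

Peaks like those reflect both the drug reaching the kidney and whatever it changes in the blood. YKL-05-099 pushes up parathyroid hormone (PTH) within roughly an hour, and PTH triggers CREB phosphorylation through protein kinase A. That is the likely source of your expected gain, though proof would take blockade of PTH or its receptor. SK-124 recruits CRTC2 to the same sites with no increase in PTH or phospho-CREB.

I'd lead with SK-124 (40 mg/kg intraperitoneally in 15% hydroxypropyl-β-cyclodextrin), keeping your drug and injected PTH as comparators, each with its own vehicle. Labs don't all see the same thing, so assay PTH in your drug and vehicle groups at 0.5, 1 and 3 hours and at harvest. Calcium is no substitute, as it can look normal throughout.

Pull down CRTC2 as well as phospho-CREB, at one hour for the inhibitors and 30 minutes for PTH, whose phospho-CREB signal fades by the hour.

Write that YKL-05-099 increased phospho-CREB, and reserve "SIK inhibition" for changes you also see without extra PTH.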